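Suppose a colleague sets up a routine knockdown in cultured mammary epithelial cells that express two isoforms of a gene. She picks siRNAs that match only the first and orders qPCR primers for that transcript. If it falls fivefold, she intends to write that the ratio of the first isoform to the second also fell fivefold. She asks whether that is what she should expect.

Checking only the target is customary, but it treats the second isoform as constant without evidence. For some genes in mammary epithelial cultures, unmatched isoforms reproducibly rise or fall after such siRNAs, usually less than the target. Her ratio will probably drop, but a sibling increase would deepen that drop and a decrease would soften it. Only measurement can show whether her gene behaves this way.

She should assay both transcripts for each siRNA, with mock and non-targeting controls, divide the first isoform's fold change by the second's, and report that as the change in ratio.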